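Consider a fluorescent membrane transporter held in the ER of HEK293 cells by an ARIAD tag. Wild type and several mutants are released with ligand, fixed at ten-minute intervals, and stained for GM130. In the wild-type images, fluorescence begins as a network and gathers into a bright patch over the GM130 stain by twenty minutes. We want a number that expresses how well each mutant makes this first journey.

Each image records where cargo resides at one instant. If E is the amount in the ER and G the amount in the Golgi, then dG/dt = kE − G/τ, where k is the rate constant for ER-to-Golgi transfer and τ is the Golgi residence time.

G remains tiny if transit is fast, little cargo exits, or the route avoids this compartment. Any of these might explain why GluN1/GluN2A can give flat GM130 curves and need surface staining instead. This transporter visibly gathers in the Golgi, so ordinary enrichment analysis applies.

Shortly after release, outflow is small and G ≈ kE₀t, where E₀ is the starting pool. Early enrichment therefore tracks k. To measure it, subtract background and calculate R = mean cargo intensity inside the GM130 mask / mean cellular intensity outside it. Fit the initial slope of R against time, then divide each mutant's slope by the wild-type slope. Given similar Golgi sizes, values below one indicate slower arrival.

Because labs report inconsistent Golgi accumulation, recheck the wild-type rise in each transfection.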